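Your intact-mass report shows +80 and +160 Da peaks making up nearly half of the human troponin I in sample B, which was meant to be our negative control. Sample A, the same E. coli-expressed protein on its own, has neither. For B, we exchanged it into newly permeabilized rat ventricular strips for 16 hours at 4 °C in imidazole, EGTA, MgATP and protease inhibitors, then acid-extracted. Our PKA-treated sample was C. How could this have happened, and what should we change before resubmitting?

Most likely, kinases left in the rat strips phosphorylated your troponin I during the exchange. The shifts fit one and two phosphates, probably at Ser23/24. Freshly permeabilized myocardium retains kinases, including PKA, and 16 hours with MgATP gives them time to work even at 4 °C.

Before resubmitting, I would make these changes:

- Dephosphorylate after exchange, just before extraction, so kinases have no time to restore the phosphate. Wash out ATP and EGTA, then use 3,000 units/mL lambda phosphatase with 1 mM MnCl₂ for one hour at room temperature.
- Wash out ATP and any creatine phosphate, then exchange without them. The strips will enter rigor, so keep the EGTA and add 20 to 30 mM BDM if you also need mechanics.
- If you need ATP, add about 1 µM staurosporine. PKI peptide at about 10 µM is more selective but misses other kinases. Either can carry over and inhibit PKA treatment of C.
- Skin thin strips in 1% Triton X-100 for 30 to 60 minutes and wash thoroughly to reduce residual kinase.

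First compare the original, ATP-free and inhibitor conditions by Phos-tag or phospho-Ser23/24 blot, alongside A and C. Loss of signal with either change supports tissue kinase activity. If the original condition is now clean, suspect contamination from C or a sample mix-up. If the revised exchange leaves the human protein unphosphorylated, you can skip dephosphorylating the strips.

Send the new B with and without phosphatase treatment, and request that both run before C. Remake C using the same revised protocol, washing out any phosphatase before PKA, since some of its phosphate probably preceded PKA treatment.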